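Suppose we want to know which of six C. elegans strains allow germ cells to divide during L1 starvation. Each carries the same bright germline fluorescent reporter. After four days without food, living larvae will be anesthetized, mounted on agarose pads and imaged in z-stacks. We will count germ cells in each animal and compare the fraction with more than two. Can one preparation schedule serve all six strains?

Start from what must happen for a cell to be counted. The cell makes the fluorescent protein, excitation light passes through the transparent larva, and emitted light reaches the camera. The recorded count therefore depends on how many cells are present, whether they express the reporter, and whether the optics resolve them.

An antibody-based count would add another requirement, because the antibody must get past the cuticle. When starved L1s are opened with pronase, the time needed appears, from anecdote, to vary by strain between about 7 and 30 minutes. That is the reason to pilot each strain and stop digestion as fragments and single cells begin to increase.

Here the larvae are alive and the label is made inside them. Nothing is digested, so digestion time cannot enter the count, and a pronase pilot would tell us nothing useful.

For each strain, divide the number of larvae with more than two germ cells by the number scored, working blind and repeating with independent cultures. Use the same starvation, mounting and imaging schedule for all six.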